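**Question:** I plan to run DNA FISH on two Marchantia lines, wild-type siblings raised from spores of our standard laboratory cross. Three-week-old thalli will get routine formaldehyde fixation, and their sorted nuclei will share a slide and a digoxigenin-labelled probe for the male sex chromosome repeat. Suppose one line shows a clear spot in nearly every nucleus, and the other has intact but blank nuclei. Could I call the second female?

**Best answer:** You would be inferring absence from a probe's failure to bind in crosslinked material, where a covered target looks just like a missing one. For that to mislead you, though, the lines must differ in how accessible fixation leaves their DNA. Such a difference probably explains why males lacking the lamin-like protein NMCP can go blank under fixation that suits normal plants, and why comparisons with that mutant should start at 0.1% formaldehyde.

Your lines are both wild type, from the standard background, and routine fixation leaves this repeat detectable in such plants. The positive sibling also shows that the probe and detection work on that slide. Since thalli are haploid and carry just one sex chromosome, the ordinary reading holds. Keep your fixation and record the blank line as female.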